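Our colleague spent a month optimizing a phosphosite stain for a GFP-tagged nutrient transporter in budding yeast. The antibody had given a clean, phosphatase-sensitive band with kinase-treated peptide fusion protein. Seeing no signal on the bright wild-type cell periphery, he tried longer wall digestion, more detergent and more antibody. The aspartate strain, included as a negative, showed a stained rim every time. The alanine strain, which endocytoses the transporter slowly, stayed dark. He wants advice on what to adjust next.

He should stop adjusting permeabilization, because the stained aspartate rim suggests that antibody already reaches the membrane. Some phosphosite antibodies recognize this substitution, and it persists while real phosphate is removed. His band never established that surface transporter is phosphorylated in cells. Slow alanine uptake points instead to a fleeting internalized pool.

He should first blot wild-type, phosphatase-treated, alanine and aspartate proteins together. If the mimic binds and the two unphosphorylated forms barely do, it becomes his candidate detection control.

The decisive experiment is to hold internalized transporter in endosomes, for example with a sorting mutation, confirming accumulation by GFP. He should compare blocked and unblocked wild type, scoring intensity and GFP overlap at the rim and inside separately. Alanine and deletion strains need the same block, with any epitope-sharing paralogs also deleted.

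A reproducible internal gain absent from those negatives would validate the stain despite blank wild-type rims. It would not prove that phosphorylation triggers endocytosis, since the block could induce phosphorylation or the surface epitope could be masked.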